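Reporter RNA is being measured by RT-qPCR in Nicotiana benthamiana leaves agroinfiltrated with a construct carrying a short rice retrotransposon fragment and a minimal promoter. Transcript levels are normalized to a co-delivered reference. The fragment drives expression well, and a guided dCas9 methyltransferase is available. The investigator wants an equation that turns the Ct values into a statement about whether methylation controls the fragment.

The fragment is transposon-derived and arrives on T-DNA in a host able to methylate foreign DNA. Its starting methylated fraction, m, therefore cannot be assumed to be zero.

Suppose expression is a + bm. A methyltransferase with efficiency e changes it by be(1 − m), which vanishes as m approaches one, however large b is. A demethylase with efficiency d changes it by −bdm, which is then at its largest. The design therefore needs dCas9-TET1 too. Efficiency appears to depend on position, so use central and terminal guides individually.

Binding can also alter transcription, which dead TET1 and dCas9 alone reveal. With ΔCt defined as reporter minus reference, calculate D = ΔCt(targeting) − ΔCt(scrambled) within each leaf. Assuming doubling per cycle, the corrected expression ratio obeys

log₂ R = D(dead TET1) − D(active TET1).

Test this against zero across plants. Negative values imply that methylation promotes transcription, and positive values imply repression. The signs reverse for the methyltransferase.

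A high m is plausible but poorly documented. Measure it by bisulfite sequencing with both guide types, since a null is uninformative unless m moved.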